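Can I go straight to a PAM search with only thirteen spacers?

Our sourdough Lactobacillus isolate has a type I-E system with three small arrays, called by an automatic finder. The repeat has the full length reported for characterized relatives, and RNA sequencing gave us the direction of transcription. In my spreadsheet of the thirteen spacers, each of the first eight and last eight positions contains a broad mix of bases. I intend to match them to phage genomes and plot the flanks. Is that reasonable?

An array finder produces spacers by deciding where a recurring sequence starts and stops, then cutting out the intervening DNA. When it has few intact repeats to work from, it can stop short and leave a piece of repeat on every spacer. That piece adds mismatches to real targets and can conceal the PAM within the supposed match. It shows up as a block of nearly identical bases at one end of otherwise different spacers.

Your spacers vary at both ends, and your repeat is full length. There is no such block, so use the spacers exactly as called. Trimming would remove real spacer bases and displace your flanks.

1. Write all thirteen in the direction given by your RNA data.

2. If the arrays are neighbors, align the DNA between them and look for degenerate repeats with additional spacers, since each one is valuable in a small set.

3. Search phage and plasmid sequences. Discard matches inside CRISPR arrays, whose flanks would simply be repeats.

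4. Extend every local alignment to the entire spacer, and only then apply your mismatch limit. A partial alignment understates mismatches and gives the wrong endpoints.

5. Take about ten bases on either side from the strand that matches the spacer. Collapse redundant targets so that one heavily sequenced phage cannot dominate.

6. Draw a logo for each side. For type I-E, expect the motif immediately next to the protospacer's 5′ end. If it appears opposite, review your strand handling.

Your main limitation is that only some of the thirteen may find targets. Count how many independent spacers support the motif, because many hits from one spacer are weak evidence. Call the result a candidate until an interference assay shows that a target with the motif is attacked while one with an altered motif escapes.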